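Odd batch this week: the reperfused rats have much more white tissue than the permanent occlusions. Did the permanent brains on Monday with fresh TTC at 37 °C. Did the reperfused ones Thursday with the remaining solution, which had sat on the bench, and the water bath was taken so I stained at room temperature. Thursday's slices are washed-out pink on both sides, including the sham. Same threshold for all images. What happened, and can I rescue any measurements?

Thursday's batch is almost certainly understained, since even the sham is washed out. TTC deteriorates in light, and the reaction is slower at room temperature. Your fixed threshold then counted pale living tissue as infarct.

If the slices have been fixed or stored for days, restaining won't work, because it needs active enzymes. Go back to the original images and try the green channel, which usually gives the best contrast. Set a threshold for each slice relative to its contralateral side, or have a blinded person trace the borders, and treat Monday's images the same way. The sham should read close to zero. Exclude brains without a clear border, and treat the recovered volumes as exploratory, because staining conditions are completely confounded with group.

If you kept the slices in formalin, your best rescue is to section both groups and measure infarcts with cresyl violet or H&E, which don't depend on the TTC reaction. Failing that, repeat the comparison.

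Next time, make 2% TTC in PBS that day and stain in the dark at 37 °C for 15 to 20 minutes, turning the slices halfway. A 37 °C incubator works if the bath is taken, provided you prewarm the solution. Put both groups in each run, and check that healthy cortex is deep red before fixing.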